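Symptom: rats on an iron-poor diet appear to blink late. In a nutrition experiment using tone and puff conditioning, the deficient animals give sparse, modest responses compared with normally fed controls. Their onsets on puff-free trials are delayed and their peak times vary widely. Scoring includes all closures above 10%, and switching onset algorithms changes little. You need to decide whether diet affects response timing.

**Likely cause:** Minor spontaneous lid movements pass the 10% criterion at arbitrary times and weigh more heavily in rats that learn little. No onset algorithm removes them.

**Check:** Plot size against latency by diet, looking for small events spanning the window.

**Fix:** Add raw trial amplitude to your principal onset and peak models: `latency ~ diet + amplitude + factor(session) + (1|rat) + (1|rat:session)`. This requires overlapping sizes between diets. A delay that disappears may reflect weak learning, but report both fits, because adjustment can also absorb a real delay.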